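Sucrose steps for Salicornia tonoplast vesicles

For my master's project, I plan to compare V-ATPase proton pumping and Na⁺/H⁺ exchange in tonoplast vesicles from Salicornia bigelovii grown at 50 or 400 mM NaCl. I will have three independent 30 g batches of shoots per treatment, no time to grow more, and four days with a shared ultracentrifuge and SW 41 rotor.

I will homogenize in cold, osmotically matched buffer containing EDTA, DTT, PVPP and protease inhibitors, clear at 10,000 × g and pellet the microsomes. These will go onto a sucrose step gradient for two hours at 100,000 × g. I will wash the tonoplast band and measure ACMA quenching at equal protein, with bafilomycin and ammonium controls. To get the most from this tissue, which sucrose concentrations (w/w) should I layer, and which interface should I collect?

Tonoplast is among the lightest membranes in a microsomal pellet, usually banding around 1.10 to 1.12 g/mL or below, while plasma membrane and thylakoids mostly lie near 1.16 or above. Growth at 400 mM NaCl could change its protein and lipid content, though. A narrow cut might then collect different subsets of vesicles from your two treatments, with the lightest stranded above the upper step and the densest passing through the lower one. A single 32% cushion, at about 1.14 g/mL, should retain nearly all of them.

The price is more ER and Golgi in the band. These add protein, so modest differences in activity per milligram could reflect purity. They matter less to the signal itself, since bafilomycin identifies V-ATPase pumping, and sodium can only release quenching from vesicles that have acidified. Some endosomal contribution will remain, but I would expect tonoplast to dominate in succulent shoots. Most intact chloroplasts and mitochondria will already have left at 10,000 × g.

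You could also lose vesicles before they reach the gradient. Matching the sap of the high-salt plants may take one osmole per kilogram or more. Supplied as sucrose, that makes the buffer nearly as dense as tonoplast, so light vesicles could stay suspended during pelleting and be poured away. The same applies when you wash the collected band, which carries cushion sucrose with it. Sorbitol gives the same osmolality at a considerably lower density.

With six irreplaceable batches and four days, I would favor recovery over purity. Use one step of 32% (w/w) sucrose, about 5 mL per tube, overlay it with microsomes resuspended in buffered 8% (w/w) sucrose, fill with the same buffer, and collect the entire 8/32% interface. All six samples fit in one SW 41 run. I am fairly confident this will capture most of the tonoplast from both treatments, although its exact density in your plants is unknown.

Take two precautions with the pelleting steps. Use sorbitol as the osmoticum for homogenization, and dilute the collected band at least fourfold in a light buffer, such as one with 250 mM sorbitol, before the wash spin.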